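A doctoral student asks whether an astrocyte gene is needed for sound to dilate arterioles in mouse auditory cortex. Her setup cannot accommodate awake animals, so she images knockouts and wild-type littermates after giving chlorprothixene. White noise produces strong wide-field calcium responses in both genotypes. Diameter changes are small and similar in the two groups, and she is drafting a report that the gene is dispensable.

Question 1. Is her conclusion justified?

No. Chlorprothixene can nearly eliminate arteriole dilation while sparing wide-field calcium responses, so it could conceal a genotype difference.

Question 2. What should she change?

She should repeat the experiment without chlorprothixene, keeping both genotypes at about 1% isoflurane. Dilation then peaks later but is maintained or increased. Levels above roughly 1.5% reportedly blunt it.

Question 3. How will she know it worked?

Evidence is sparse and laboratories' findings conflict, so she must verify that wild-type dilation clearly exceeds silent-trial variation before comparing genotypes.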